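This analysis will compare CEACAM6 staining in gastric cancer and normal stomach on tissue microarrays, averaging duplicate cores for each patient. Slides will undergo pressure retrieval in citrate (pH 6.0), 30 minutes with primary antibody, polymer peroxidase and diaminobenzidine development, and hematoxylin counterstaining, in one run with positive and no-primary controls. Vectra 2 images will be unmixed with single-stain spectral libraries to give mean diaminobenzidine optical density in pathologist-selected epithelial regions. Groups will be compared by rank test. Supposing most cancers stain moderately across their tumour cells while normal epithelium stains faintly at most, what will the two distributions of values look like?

Diaminobenzidine scatters as well as absorbs light, so very dense deposits unmix imperfectly and give nonlinear optical densities. Moderate and faint staining, however, lie largely within the useful range, and single-stain libraries should remove most hematoxylin contribution from crowded tumour nuclei. Averaging could hide a small positive focus, but here staining extends across the tumour cells and selection excludes most stroma. These errors would have to approach the whole gap between faint and moderate staining to upset the ranking, which is unlikely.

The reagents could also produce brown signal outside epithelium. Citrate retrieval can expose endogenous biotin in gastric glands, but polymer detection does not respond to it. Residual blood-cell peroxidase would appear in the no-primary control, while genuinely CEACAM6-positive neutrophils should occupy too little of the selected area to shift most means.

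Normal values should therefore cluster tightly just above background, with a short upper tail. Cancer values should form a broader distribution with a clearly higher median, with a minority of weak or negative tumours overlapping the normal range. The rank test should detect that shift, in agreement with visual scoring, although the optical density ratio will not be a fold change in protein.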